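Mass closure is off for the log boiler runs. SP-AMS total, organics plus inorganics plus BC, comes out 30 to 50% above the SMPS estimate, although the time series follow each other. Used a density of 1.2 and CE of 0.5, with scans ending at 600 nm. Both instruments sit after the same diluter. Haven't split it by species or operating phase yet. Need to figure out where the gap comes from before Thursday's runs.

My best bet is the CE of 0.5. Raising it to 0.65 to 0.75 across all species would close the gap, and that is plausible for wood smoke. Density could explain just as much, though, so split the existing data into ignition, steady flaming and burnout, and plot the AMS/SMPS ratio against composition before changing either.

1. If the gap follows organics, suspect CE or organic sensitivity. Wood smoke organics often have a CE of 0.7 to 1, their RIE can exceed the default 1.4, and the laser adds signal from coatings. Use laser-off data for non-refractory species if you have it, and give BC its own CE, which depends on beam overlap.

2. If it follows inorganics, the density is probably too low. Potassium chloride and sulfate are about 2.0 and 2.7 g/cm³, and an overall 1.6 to 1.8 would close the gap. Use a composition-weighted density, except in sooty periods, when aggregates can have effective densities below 1.

3. If the SMPS volume distribution is still high at 600 nm, you are missing mass, most likely during ignition or reloading. Fit a lognormal to estimate the tail, and lower the sheath flow to about 2 L/min to extend the scan, checking the impactor cut too.

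4. If potassium dominates the excess, surface ionization may be inflating it. Recalculate without it to see how much it matters, and quantify it from filters.

Before Thursday, run dried 300 nm ammonium nitrate into both instruments with the laser off, using a CE of 1. Disagreement beyond about 20% points to calibration or flows.

During the runs, alternate laser modes and record particle time-of-flight data, since the ratio of vacuum aerodynamic to mobility diameter gives an effective density. Collect a weighed filter per phase after the diluter as a fallback. A remaining gap of 20 to 30% is within the combined uncertainty, so I wouldn't tune CE to remove it.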